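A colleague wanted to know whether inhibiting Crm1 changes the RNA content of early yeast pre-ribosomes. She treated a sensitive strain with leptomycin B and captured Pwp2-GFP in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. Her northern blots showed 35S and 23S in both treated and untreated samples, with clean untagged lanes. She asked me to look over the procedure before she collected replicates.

The protein on the beads is Pwp2, an ordinary 90S assembly factor, and this buffer suits it. Tris/acetate/magnesium/Triton becomes a concern when the experiment must keep Crm1 attached to pre-ribosomes, because those associations can all disappear. That calls for phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40. Here Crm1 is only the drug's target, and its binding is not being measured. The recovered RNAs are the ones expected for Pwp2. She should collect her replicates in the same buffer and compare signals relative to input and recovered bait.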